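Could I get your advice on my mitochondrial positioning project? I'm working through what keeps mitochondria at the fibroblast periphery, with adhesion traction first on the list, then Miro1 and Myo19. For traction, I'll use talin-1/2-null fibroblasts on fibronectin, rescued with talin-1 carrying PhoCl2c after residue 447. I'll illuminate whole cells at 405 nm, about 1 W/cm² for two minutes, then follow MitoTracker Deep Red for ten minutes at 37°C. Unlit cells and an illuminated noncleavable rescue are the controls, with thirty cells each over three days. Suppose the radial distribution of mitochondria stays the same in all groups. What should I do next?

An unchanged distribution would count against traction only if traction actually fell, so it helps to follow the steps between the light and the force. Cutting after residue 447 should separate talin's integrin-binding head from its force-bearing rod, and the null background removes talin-2 as a substitute. The construct's logic is sound.

Your exposure delivers about 120 J/cm², which is a plausible dose for photoconversion. It could also stress mitochondria, but the illuminated noncleavable cells would reveal any redistribution caused by light alone. Ten minutes is short for passive drift, although motor-driven runs at a few tenths of a micron per second could cross the periphery several times over. A substantial release should at least begin to show, provided the force disappears early.

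That condition is the weak point. PhoCl conversion is incomplete, and the converted fragments take minutes to separate, with some staying together. Meanwhile, adhesions exchange talin with a large cytoplasmic pool on a similar timescale. Whole-cell illumination hits that pool too, but if, say, a third of the molecules remain intact, they may be enough to maintain adhesion, particularly in a strongly expressing rescue. You could cleave most of the talin and lose little traction. Neither control would expose this, because an ineffective perturbation predicts three identical groups, however many cells you measure. If the lit cells also stayed fully spread, I would be more suspicious still.

I would therefore measure traction before moving to Miro1. Put cleavable and noncleavable cells on fibronectin-coated bead gels stiff enough for normal spreading, apply the same illumination, and follow bead displacement alongside the mitochondria. Keep recording for about thirty minutes, so that slow fragment separation does not consume the observation window. A large, sustained force drop with unmoved mitochondria would justify going down your list, whereas persistent force would mean the hypothesis is still untested. I cannot say that cleavage fell short, but the risk is too substantial to cross traction off yet.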